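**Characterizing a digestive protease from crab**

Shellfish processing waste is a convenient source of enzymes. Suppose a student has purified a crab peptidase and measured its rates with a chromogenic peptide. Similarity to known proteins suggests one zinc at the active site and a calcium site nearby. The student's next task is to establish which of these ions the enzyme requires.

The neighboring calcium matters, because reactivation may require two metals. The collagenase T peptidase domain recovers from EDTA with zinc and calcium together, whereas after 1,10-phenanthroline even both fail. Results vary between laboratories, and many proteases do recover from phenanthroline, so test both chelators. Treat overnight at 10 mM and 4 °C, desalt, and add nothing, zinc, calcium or both. Choose the chelator whose recovery comes closest to mock-treated enzyme given both metals. Do not demand complete inactivation, since success may be a few-fold increase over a clearly active baseline.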